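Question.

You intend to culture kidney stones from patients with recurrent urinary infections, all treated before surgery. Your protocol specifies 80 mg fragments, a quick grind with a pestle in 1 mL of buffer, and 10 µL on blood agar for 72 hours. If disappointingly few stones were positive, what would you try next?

Model answer.

Detection requires the organisms to leave their surroundings, and anything held back scores as missing. Lipid transfer between cells can likewise go undetected across a fine-pored membrane, possibly because its carriers cannot pass. Here coarse fragments probably retain the few survivors. With only a hundredth of the suspension plated, colonised stones could be called negative.

I would try bead beating, because one brief cycle appears to release more than it kills, whereas quick grinding misses perhaps a quarter of positives. I would randomise equal masses of each new stone to the pestle or to metal beads in a reinforced tube, using 1 mL for both and beating for 15 seconds at about 8,000 rpm. If release is limiting, some stones should grow only after beating, with processing blanks staying clean.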